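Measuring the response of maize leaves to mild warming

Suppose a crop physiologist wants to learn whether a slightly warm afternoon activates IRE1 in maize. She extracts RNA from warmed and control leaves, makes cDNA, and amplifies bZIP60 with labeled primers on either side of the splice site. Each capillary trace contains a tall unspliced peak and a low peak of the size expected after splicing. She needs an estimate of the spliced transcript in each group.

The essential step is to amplify maize genomic DNA beside the cDNA and subtract whatever it yields at the spliced position. Unspliced template alone can generate that peak, probably through a PCR error at the double hairpin. Simply integrating it matters little after strong induction, but may create all the apparent splicing in resting leaves. No-template and no-RT reactions miss this because they lack amplifiable unspliced template. The evidence comes from Arabidopsis, so the size of the effect in maize must be measured.

1. Prepare genomic replicates approximately matched to the samples' unspliced input. Use identical primers, polymerase and cycling, and load everything on one run. If available, add cDNA from IRE1-deficient plants, which also covers reverse transcription artifacts.

2. Dilute the template to test whether both peaks respond linearly under the same conditions. Saturation of the abundant unspliced form inflates percentages.

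3. If it saturates, serially dilute in vitro transcribed spliced RNA, starting with about 1 to 1,000 copies. Process it like the samples and fit area against copies over the linear range. Copies per microgram equal N × D / m − B, where N is interpolated copies, D is the cDNA dilution factor, m is micrograms of input RNA, and B is genomic background on the same scale.

4. If both peaks are linear, calculate f = S / (S + U) from the spliced and unspliced molar signals, and the equivalent b for genomic DNA. Assign half of any third, slower peak to each form, as it is probably heteroduplex. Percent spliced is 100 × (f − b) / (1 − b).

5. Set a threshold three standard deviations above the background mean. Check that DTT-treated tissue is clearly positive and that any IRE1-deficient control corrects to about zero. Report values below the threshold as undetected above background, which does not exclude weaker activity.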